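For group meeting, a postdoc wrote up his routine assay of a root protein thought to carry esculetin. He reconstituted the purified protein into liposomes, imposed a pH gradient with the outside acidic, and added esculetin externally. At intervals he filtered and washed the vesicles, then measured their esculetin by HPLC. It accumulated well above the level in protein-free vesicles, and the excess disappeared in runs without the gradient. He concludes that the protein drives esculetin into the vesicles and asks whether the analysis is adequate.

The analysis is adequate, and his conclusion follows from it. Measuring only the parent coumarin causes trouble in living cells, whose enzymes can turn most of it into stored glycosides. There, free compound may rise even as an exporter lowers the total, so conjugates and medium must be counted as well. This assay contains purified protein, lipid and buffer. With no glycosyltransferase or sugar donor present, the esculetin peak represents the substrate that the vesicles hold.

He should proceed in the ordinary way, converting peak areas to moles with an esculetin standard curve and subtracting the protein-free value at each time. The slope of the early, linear part of the curve, divided by the amount of reconstituted protein, gives the uptake rate. A search for conjugates or a glucosidase digest would add nothing.

The result can be written up as gradient-dependent transport of free esculetin into proteoliposomes. He should state the pH on each side, since the direction he observed applies to the gradient he imposed.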